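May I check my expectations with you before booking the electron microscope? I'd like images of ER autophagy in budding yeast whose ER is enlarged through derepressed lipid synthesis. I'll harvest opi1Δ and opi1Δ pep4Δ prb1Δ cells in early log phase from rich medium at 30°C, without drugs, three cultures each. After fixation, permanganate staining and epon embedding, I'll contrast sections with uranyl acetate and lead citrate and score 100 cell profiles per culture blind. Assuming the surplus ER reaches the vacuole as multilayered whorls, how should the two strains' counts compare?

I start from what a section records: the number of whorls visible depends on how fast they arrive in the vacuole and how long they survive there. Both strains lack Opi1, so both should have expanded ER. With Pep4 and Prb1 present, incoming membranes should be dismantled quickly. Without them, hydrolase maturation and the breakdown of intravacuolar membranes are badly impaired, so whorls should persist. There is also no drug here to interfere with degradation in the protease-proficient strain.

Could deleting the proteases produce whorls by itself? It will preserve whatever basal turnover delivers, so I would expect some vesicles and debris regardless of ER size. To explain the result, though, basal delivery would have to supply large, multilayered whorls about as often as an expanded ER does. That seems unlikely in unstressed, early log cells in rich medium, where autophagy is low and division dilutes accumulated material. It also would not reverse your comparison. A pep4Δ prb1Δ strain with intact OPI1 would measure that background if you want to state how much is due to expansion.

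I also wonder whether the preparation could hide whorls. Permanganate shows membranes well, but a thin section samples only a small part of each vacuole, so the counts will underestimate the fraction of cells containing one. That loss should be broadly similar in both strains and too small a bias to erase a large difference in survival. I would record whether each profile includes a vacuole and count only clearly concentric, multilayered structures.

I expect clearly more vacuolar whorls in opi1Δ pep4Δ prb1Δ, with few or none in opi1Δ alone, although even the triple mutant may show them in only a minority of profiles. The difference would reflect preservation of delivered ER, without implying faster uptake. I would book the microscope and look to the triple mutant for your images.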